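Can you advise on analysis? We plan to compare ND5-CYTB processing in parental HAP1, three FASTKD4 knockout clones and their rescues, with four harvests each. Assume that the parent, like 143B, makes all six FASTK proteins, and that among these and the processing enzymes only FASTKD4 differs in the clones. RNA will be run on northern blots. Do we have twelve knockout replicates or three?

Clonal quirks are the familiar objection, and your separate clones and rescues address them.

Before counting, I'd ask what is being replicated, since related lines can all carry the same unrecognised deficit. In HAP1 that can be missing FASTKD2, which leaves a supposed single knockout two members short. Laboratories' findings are inconsistent, so each stock needs its own check. The error, though, depends on a member being absent beforehand or shifting afterwards, and your stated protein profile excludes both. You can read these as ordinary single knockouts.

You have three independent clones, each measured four times. Calculate the precursor-to-mature ratio for every lane, average the log ratios within each clone, and pair each clone with its rescue. Run the parent on every blot, and plot the three clones individually.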